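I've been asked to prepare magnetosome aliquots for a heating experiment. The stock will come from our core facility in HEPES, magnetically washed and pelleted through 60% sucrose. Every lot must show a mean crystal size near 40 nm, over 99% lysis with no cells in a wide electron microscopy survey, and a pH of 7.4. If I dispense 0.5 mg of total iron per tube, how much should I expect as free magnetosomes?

I'm letting a bulk figure represent one ingredient, which runs high if anything else adds to it. Calipers do that to small mouse cheek tumors by including muscle. My equivalent would be unlysed bacteria, which can outlast the washes and cushion with only about 25–45% of their iron as magnetite. At 90% lysis they could add 25–45% and flatter a poor extraction.

But that requires surviving cells, and these lots are almost fully lysed and inspected. Even 1% unlysed would add only about 2–4%. I expect essentially 0.5 mg of magnetosome iron per tube, and I'll dispense by total iron as usual.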